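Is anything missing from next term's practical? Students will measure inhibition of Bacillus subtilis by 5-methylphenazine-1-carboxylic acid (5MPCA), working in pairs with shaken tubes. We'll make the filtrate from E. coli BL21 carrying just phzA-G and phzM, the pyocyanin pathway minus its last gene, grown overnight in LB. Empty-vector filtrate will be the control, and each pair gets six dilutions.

You are counting on a shortened pathway to deliver whatever comes last in it. Such constructs can fall short, even when every enzyme apparently needed is there.

Pseudomonas aeruginosa with phzS disrupted can release almost no 5MPCA. The cause is unknown, though one possibility is that production needs part of PhzS, which you omit. Your construct is untested and labs' results are mixed, so I only suspect a problem, but the class might wrongly find 5MPCA harmless.

Before term, check a pilot filtrate by LC-MS for m/z 239.0815. If there's little, use E. coli K-12 with phzA-G, phzM and phzS frameshifted at nucleotide 998. Grow it at 30 °C, under selection if your Bacillus tolerates that, and check again. Have students add 5 mM dithiothreitol to all filtrates just before use to raise activity, and include a dithiothreitol-only tube.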